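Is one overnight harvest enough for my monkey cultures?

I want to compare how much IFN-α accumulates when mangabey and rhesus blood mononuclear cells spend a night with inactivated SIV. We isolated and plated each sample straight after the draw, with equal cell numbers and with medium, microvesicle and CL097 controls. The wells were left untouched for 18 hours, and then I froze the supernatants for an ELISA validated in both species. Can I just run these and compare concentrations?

Yes, run the 18-hour supernatants against a standard curve, with both species represented on every plate. Use duplicate wells, dilute anything above the range, and multiply by the dilution factor. Confirm that CL097 worked and that the negative controls are low. Then subtract each animal's microvesicle value from its virus value and compare the groups, treating the animal as the replicate.

An overnight endpoint does cause trouble when the readout is intracellular staining and brefeldin A goes in late. Mangabey cells switch on IFN-α within about 2 hours and wind down before rhesus cells, so they may have exported most of it before anything traps it. That assay needs the block at about 2 hours.

You are measuring the medium, which is where the exported protein goes. Interferon released early has been collecting in the same liquid as interferon released later, so your harvest includes the burst. Adding brefeldin A would only suppress your signal. Go ahead as planned, and report the values as IFN-α accumulated over 18 hours.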